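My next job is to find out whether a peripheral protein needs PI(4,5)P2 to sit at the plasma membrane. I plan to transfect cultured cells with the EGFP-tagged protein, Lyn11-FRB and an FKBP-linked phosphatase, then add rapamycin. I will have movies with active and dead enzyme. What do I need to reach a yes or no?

A yes would be easy to read, but a no worries me. Lyn11-FRB itself lowers membrane localization of at least one peripheral protein in COS-7 cells. Whether mine behaves that way is open, and my plan couldn't tell me. The dead-enzyme cells carry the anchor too, and scaling to the first frames makes any starting level 100%.

So before using rapamycin, I'll image my protein with and without the anchor, matching expression, total DNA and time since transfection. From mean membrane and cytosolic intensities, I'll calculate L = 100 × M/(M + C) and leave it unnormalized. Free EGFP will give me the floor.

If L is unchanged and well above that floor, a flat trace means the protein stays on over minutes, though it could still need the lipid to arrive or assemble.

If L drops, I'll call a flat trace inconclusive. I'll then omit the anchor and express constitutively active 5-phosphatase IV for 14 hours, alongside inactive enzyme and protein alone. In separate wells, a PI(4,5)P2 reporter must leave while a phosphatidylserine reporter stays. I'll take loss specific to the active enzyme as support for dependence, direct or indirect.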